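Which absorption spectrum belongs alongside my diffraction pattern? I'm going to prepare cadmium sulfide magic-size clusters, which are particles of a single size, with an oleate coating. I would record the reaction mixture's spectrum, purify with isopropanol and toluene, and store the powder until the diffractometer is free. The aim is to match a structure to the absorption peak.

Show spectra from before and after purification, after storage and after diffraction, reading each powder immediately on redispersing it. The first alone can mislead you, because this purification sometimes creates ordinary quantum dots from oleate-capped CdS clusters, and temperature alone switches them between structures absorbing at 311 and 322 nm. Outcomes vary by lab, so test your batch. If new absorption beyond both peaks suggests dots, try quicker drying or synthesize with phenylacetic acid instead of oleic acid, then recheck. Assign the structure only when all the spectra agree.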